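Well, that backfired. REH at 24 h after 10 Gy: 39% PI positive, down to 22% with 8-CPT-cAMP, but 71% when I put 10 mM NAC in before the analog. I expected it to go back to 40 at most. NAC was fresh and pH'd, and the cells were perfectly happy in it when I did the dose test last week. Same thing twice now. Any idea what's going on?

My best bet is that NAC and 8-CPT-cAMP are toxic together. In REH, each is tolerated alone, but the pair can trigger apoptosis without irradiation, apparently through EPAC and sustained calcium elevation rather than ROS scavenging. Simply blocking protection should return you to about 39%, and your dose test only cleared NAC alone. Less likely is that NAC worsens death after irradiation, since millimolar thiols can generate peroxide in medium.

Run untreated, NAC, analog and both, each at 0 and 10 Gy, with your usual timing. Take cell counts as well as PI at 6 and 24 h.

If the pair kills unirradiated cells, replace NAC with 100 µM ascorbate, added an hour before the analog. Repeat the same controls and check that it lowers ROS, for example with CellROX Green 2 h after irradiation. Trolox at 100 to 200 µM is a useful non-thiol fallback, with the same checks.

If you need NAC, switch to 50 µM forskolin, which is generally tolerated with it, or test 0.5 to 1 mM dibutyryl-cAMP, checking that they protect. You could also try NAC at 1, 2.5 and 5 mM, or wash it out before adding the agonist, but neither is sure to avoid the interaction.

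If NAC plus radiation reaches about 70% without the analog, lower the NAC and try catalase at around 500 U/mL, where rescue would implicate peroxide. If the excess needs all three treatments, the same swaps and titration apply.

I wouldn't read the 71% as evidence that protection depends on ROS, even after subtracting the unirradiated background.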